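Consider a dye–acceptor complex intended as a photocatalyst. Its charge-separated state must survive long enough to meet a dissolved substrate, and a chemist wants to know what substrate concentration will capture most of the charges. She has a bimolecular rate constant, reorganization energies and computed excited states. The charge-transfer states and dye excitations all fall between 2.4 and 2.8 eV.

Begin by putting the ground state into one fragment charge difference calculation with all the low-lying local and charge-transfer states. Diagonalize their donor-minus-acceptor charge matrix, and sort the eigenvectors into neutral (near 0) and charge-transfer (near ±2) sets. Express the Hamiltonian in this basis, rediagonalize inside each set, and take the elements between sets as couplings. Include higher states until these converge.

This step governs the answer because the required concentration is proportional to the recombination rate, and hence to the coupling squared. A two-state treatment multiplies mixing errors by the large gap to the ground state. Even a fairly pure state can acquire a coupling 30 to 100 times too high, implying a need for roughly a thousand to ten thousand times too much substrate. Separation couplings generally stay within threefold, up or down.

Next, calculate Marcus–Levich–Jortner rates using relaxed geometries and state-specific solvation, and combine them with internal conversion and substrate capture in a kinetic model. Experience with this error varies between laboratories, so check the predicted lifetime against a measured decay before rejecting the catalyst.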